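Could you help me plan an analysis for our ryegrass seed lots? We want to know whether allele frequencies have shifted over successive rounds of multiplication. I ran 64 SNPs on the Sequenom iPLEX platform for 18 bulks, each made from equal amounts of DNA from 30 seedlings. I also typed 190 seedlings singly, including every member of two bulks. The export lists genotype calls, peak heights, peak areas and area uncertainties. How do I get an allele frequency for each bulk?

The key is to subtract each peak's area uncertainty from its area before forming any proportion. An absent allele often gets a small area, probably from baseline noise, so raw ratios scatter homozygotes toward the middle. Subtraction can remove much of that scatter while barely moving heterozygotes.

1. For seedlings and bulks alike, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B.

2. Mark an assay missing if x + y is below about 3. Look through the uncalled assays to tune that cutoff, keeping those with adequate signal. Set any remaining negative values to zero.

3. Calculate the B-allele proportion as p = atan2(y, x)/(π/2), in radians. This angular scale has not been shown to beat a simple ratio.

4. At each SNP, find the mean and standard deviation of p for the called AA, AB and BB seedlings. Plot sqrt(x² + y²) against p with and without subtraction, and confirm that the homozygote clusters tighten.

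5. Convert each bulk's p to a frequency by linear interpolation through (mean_AA, 0), (mean_AB, 0.5) and (mean_BB, 1), clamping to 0 or 1 beyond the ends. Use all three means. If BB seedlings average 0.78, a bulk at 0.78 is essentially fixed for B, yet a correction for heterozygote imbalance alone would report plenty of A.

6. For the two bulks whose members you typed, compare these frequencies with those counted from the genotypes. Look hardest at rare alleles, because subtraction could erase a weak real peak and make an allele seem lost from a seed lot.

Do both checks before comparing rounds of multiplication. Support for subtraction is limited to the appearance of clusters, its effect on final accuracy is untested, and a clean panel may gain little.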